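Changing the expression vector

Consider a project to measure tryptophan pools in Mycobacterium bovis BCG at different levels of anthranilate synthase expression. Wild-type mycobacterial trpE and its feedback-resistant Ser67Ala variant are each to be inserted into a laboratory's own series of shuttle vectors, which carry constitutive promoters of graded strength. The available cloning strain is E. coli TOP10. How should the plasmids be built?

The customary approach commits every ligation to E. coli and discards designs that give no correct clones. Its flaw is that the intermediate host can reject a construct that works at its destination. In E. coli DH5α, Ser67Ala under the hsp60 promoter of pMV262 consistently fails to clone, while the wild type succeeds. Yet the variant ligation gives correct clones when electroporated directly into BCG.

Whether TOP10 and other vectors share the problem is unsettled. If they do, usable members of the promoter series would be lost. Therefore, reserve most of each ligation. For each vector, transform a single batch of TOP10 with small, matched portions of wild-type, variant and vector-only reactions. Compare colony numbers, determine insert orientation, and sequence both promoter and gene, since a colony is no proof of an intact construct.

Where intact variants appear, continue through TOP10. Where the wild type fails too, examine the ligation and cells. Where only the wild type is correct, first try electroporating the reserved variant ligation into BCG, and verify any colonies by junction PCR, digestion and sequencing.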